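An early response can be undone while an experiment is still running. Block the protein dynamin in the gut of a fly larva, and fat meant for export piles up within six hours. By the next day much of it has gone, possibly because absorption also falters. Waiting for a bigger effect can mean finding none, in any system that keeps changing after its first response.

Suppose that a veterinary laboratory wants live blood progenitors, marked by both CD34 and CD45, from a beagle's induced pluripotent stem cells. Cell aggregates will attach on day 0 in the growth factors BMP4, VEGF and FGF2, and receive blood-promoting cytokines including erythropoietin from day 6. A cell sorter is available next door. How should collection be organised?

These cells too are a passing state, and waiting risks trading them for whatever comes next. They correspond to the fat droplets, though why they disappear is unknown. Harvesting when the dish looks fullest would yield largely red-cell relatives and suggest that no progenitors had formed.

The timing has to be learned from the dog cultures themselves. Double-positive cells appear on days 6–7, just as the cytokines arrive and round cells begin detaching, and can vanish by day 9. The laboratory should plan to sort on day 7, checking its own line with daily stains on days 5–9. For more cells, it should plate more wells.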